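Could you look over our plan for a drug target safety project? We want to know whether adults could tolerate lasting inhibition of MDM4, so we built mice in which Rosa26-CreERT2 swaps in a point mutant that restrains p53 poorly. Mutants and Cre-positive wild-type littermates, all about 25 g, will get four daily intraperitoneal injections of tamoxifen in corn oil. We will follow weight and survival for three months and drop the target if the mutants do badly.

Change the injection route before you let survival decide this. With p53 poorly restrained, tamoxifen in oil delivered into the abdomen may injure the gut badly enough to make a tolerable genotype look lethal. Your littermates would stay well, since the injury needs the mutation too, and you would drop the target for the wrong reason.

Get subcutaneous dosing onto your animal protocol. From a 20 mg/mL stock, give 150 µL (3 mg) on day 1 and 100 µL (2 mg) on days 2–4, moving between sites on the back and watching for leaks.

Start with a few mice per genotype, because the evidence is limited to E3-dead MDM2 and your allele may differ. Weigh them daily and examine gut sections on days 5 and 10. Recombination should be comparable to intraperitoneal dosing, but verify it by allele-specific PCR and p53 staining, and repeat the PCR at three months in case unswitched cells take over. Include plasma lipase, ALT and AST, as steady weight can hide pancreatic or liver damage. If mutants sicken, compare routes at equal dose and recombination before judging the target.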